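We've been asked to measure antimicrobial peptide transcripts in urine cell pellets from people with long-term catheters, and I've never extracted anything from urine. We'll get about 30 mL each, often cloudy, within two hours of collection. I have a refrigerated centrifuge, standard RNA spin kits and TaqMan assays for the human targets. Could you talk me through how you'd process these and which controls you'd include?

I would pellet the cells promptly, wash once and lyse before freezing. Expect low, variable yields of partly degraded RNA, and pilot a few samples first.

1. Collect fresh urine from the sampling port, keep it cool, and record volume and time since catheter change. Work at containment level 2 with sealed buckets.
2. Set aside 1 mL for culture and cell counts. Cloudiness may be neutrophils, bacteria or crystals.
3. Spin at 500 to 1,000 g for 10 minutes at 4°C, which leaves most free bacteria behind. Freeze some supernatant for peptide measurements.
4. Wash in 10 mL cold PBS and spin again. Chilling can precipitate salts, so give gritty pellets a second wash.
5. Lyse in 350 µL guanidine buffer with 1% beta-mercaptoethanol, or 600 µL for large pellets. Homogenise, spin out debris and store at −80°C.
6. Extract with on-column DNase and elute in the kit's minimum volume. A micro column suits scant pellets, while TRIzol followed by a column handles thick, purulent ones better.
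7. Reverse transcribe a fixed volume with random primers, staying within the kit's capacity, and use assays with amplicons under about 120 bp. Absorbance includes bacterial RNA and DNA, so it is a poor guide to human input.

Include an extraction blank per batch, no-RT and no-template controls, and a positive cDNA on every plate, such as pooled leukocyte and urothelial material. An exogenous RNA spike added to the lysate checks recovery, and a fivefold cDNA dilution should run about 2.3 cycles later if there is no inhibition.

If yields look generous but human Cts are late, run no-RT 16S PCR, as unbroken bacteria may carry DNA past the DNase. If that is strongly positive, try vortexing the guanidine lysate for 5 minutes with mixed 0.5 and 1.0 mm ceramic beads before a gDNA eliminator column. This is a sputum method, so check it on split urine samples.

Screen several human reference genes, such as RPLP0, PPIA and TBP, and normalise to the best two or three. Set a reference Ct cutoff during the pilot so that poor samples are not called negative.

Finally, measure PTPRC for leukocytes and UPK2 or KRT19 for epithelium. Neutrophils contribute some antimicrobial peptide transcripts themselves, so apparent induction may just reflect a change in cell mixture.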